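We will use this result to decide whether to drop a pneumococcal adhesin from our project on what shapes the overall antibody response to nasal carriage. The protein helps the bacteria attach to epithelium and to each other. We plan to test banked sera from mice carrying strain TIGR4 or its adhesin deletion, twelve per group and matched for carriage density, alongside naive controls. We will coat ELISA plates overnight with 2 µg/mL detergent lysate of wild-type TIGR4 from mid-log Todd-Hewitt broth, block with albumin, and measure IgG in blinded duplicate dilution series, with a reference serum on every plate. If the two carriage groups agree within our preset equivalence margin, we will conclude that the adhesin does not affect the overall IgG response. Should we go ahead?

Agreement between the groups would end work on this protein, so I want to know whether they could agree while their antibody responses really differ. Could unequal colonization confuse matters? Carriage density is matched, which largely removes antigen dose as an explanation. Could noise create apparent equivalence? With twelve mice per group, high variability would widen the confidence interval and make the preset margin harder to meet. Naive sera, dilution series and the reference serum handle background, saturation and plate drift.

Does it matter that only one group can make antibodies to the adhesin itself? Probably not much, since it is one protein among hundreds in the lysate and the question concerns the overall response.

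But does that lysate represent what the mice encountered? Pneumococci in the nasopharynx live largely in attached aggregates and biofilms, whereas mid-log broth cells are dispersed and growing rapidly in rich medium. These states express substantially different amounts of many proteins. Because this adhesin helps bacteria stick to each other, deleting it could shift them away from biofilm growth even at equal numbers, changing the antigens presented to the immune system.

Would the plate register that change? It captures antibodies only against what is coated on it. IgG against proteins abundant in aggregates but scarce in broth would contribute little, while IgG against shared, abundant antigens would dominate. The groups could therefore give matching titres while differing in the very antibodies most likely to depend on the adhesin. Using wild-type bacteria for the lysate does not solve this, because carrying a gene does not ensure its expression in broth.

I would go ahead only after adding a parallel coating of biofilm-grown wild-type TIGR4 lysate, at the same protein concentration and with the same banked sera. Require equivalence on both coatings before dropping the adhesin. I cannot say that the responses will differ, but I am fairly sure that broth lysate alone carries a real risk of a misleading negative.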